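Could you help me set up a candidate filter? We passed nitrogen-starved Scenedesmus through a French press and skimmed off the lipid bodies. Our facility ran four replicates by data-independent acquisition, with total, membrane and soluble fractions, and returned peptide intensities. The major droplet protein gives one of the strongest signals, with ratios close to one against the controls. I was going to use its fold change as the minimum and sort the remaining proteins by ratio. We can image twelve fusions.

Drop that minimum and sort by abundance. Normalized intensities, like spectral counts, describe shares of a sample. A real coat protein can look unenriched, perhaps because debris dilutes the skimmed layer and the press scatters coat into other fractions. Its ratio cannot calibrate your filter or show that the isolation failed.

First, stain the fraction. Intact droplets and your abundant marker justify continuing.

Next, keep proteins with two or more peptides and detection in all four replicates. Divide each summed intensity by the protein's number of theoretically observable peptides, scale each sample to sum to one, and average.

Admit the top tenth regardless of ratio. Also admit proteins with exclusive detection, over tenfold enrichment against any control, over fivefold induction or lipid-related homology. Remove evident contaminants and work down by abundance, using enrichment across all controls to settle close calls. Include a few plentiful, unenriched proteins. Neither induction nor a predicted anchor should overturn the order.

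This ranking has only slender support, drawn from spectral counts, so check all twelve against a neutral lipid dye and expect most to miss.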